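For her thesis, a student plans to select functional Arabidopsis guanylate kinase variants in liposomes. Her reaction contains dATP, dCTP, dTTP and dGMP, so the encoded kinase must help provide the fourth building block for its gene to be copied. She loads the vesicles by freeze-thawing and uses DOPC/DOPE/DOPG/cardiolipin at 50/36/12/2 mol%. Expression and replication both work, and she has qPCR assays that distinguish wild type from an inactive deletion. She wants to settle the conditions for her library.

The usual choice would be to keep the working membrane and load one gene per vesicle. That separates the genes, but it may still let their nucleotide products be shared.

**Question 1. Why might inactive genes survive, and what should she change first?**

Charge does not guarantee retention. Nucleotides from productive vesicles can apparently reach inactive ones and support their replication. She should tighten the bilayer with 30 mol% cholesterol. For 10 mg of lipid, she needs 4.13 mg DOPC, 2.81 mg DOPE, 1.00 mg DOPG, 0.32 mg 18:1 cardiolipin and 1.74 mg cholesterol. She might gain about twofold in enrichment, but should expect some sharing to persist.

**Question 2. How can she measure that sharing?**

She should load wild type and the deletion into separate batches, then incubate each alone and in a 1:1 blend, all with external DNase. The blend must be made after the last thaw. Combining the DNA beforehand would put both genes in some vesicles and confuse the interpretation.

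For each template, she calculates A = E^(Ct_start − Ct_end), where E is the fold increase per qPCR cycle. If the deletion amplifies more in the blend than alone, its neighbors are feeding it. Enrichment is A_active/A_inactive in the blend.

**Question 3. When is she ready for the library?**

She should first repeat the comparison in replicate with and without cholesterol. Support for 30% is narrow, the best level is unknown, and leakage is an inference from replication. She should choose the membrane that enriches best while leaving enough active DNA to recover. If feeding stays high, she can try diluting or sequestering escaped product and test again.

She then confirms enrichment using premixed templates. A drop suggests co-encapsulation and calls for less DNA. Once that check passes, she can plan several rounds, each multiplying the active-to-inactive ratio by approximately her measured enrichment.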